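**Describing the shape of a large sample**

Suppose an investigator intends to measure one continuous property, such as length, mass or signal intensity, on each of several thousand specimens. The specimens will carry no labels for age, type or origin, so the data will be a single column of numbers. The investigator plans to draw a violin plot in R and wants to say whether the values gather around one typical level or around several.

Such data often arise when specimens of different kinds are collected together, each kind scattering around its own mean. Two equally common Gaussian kinds about 2.5 within-group standard deviations (SD) apart produce two real peaks. Default `vioplot` nevertheless draws a single bulge, probably through oversmoothing, and still does so with tens of thousands of specimens.

The description should therefore rest on two other tools. First, apply Hartigan's dip test to the unrounded measurements with `diptest::dip.test(x)`. Second, draw them with `DataVisualizations::MDplot(x)` or ggplot2's `geom_violin`. For large, equal Gaussian groups, the test and both plots reveal the split from roughly 2.5 SD onward. Give no weight to slight ripples, since even `MDplot` may exaggerate modes.

A negative result needs careful wording. The test does not reliably detect closer modes, and equal Gaussian groups under 2 SD apart merge into one true peak. When neither tool indicates several modes, write "no evidence of multimodality". When a small p-value accompanies distinct peaks, report multimodality and state which test and plotting function you used.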